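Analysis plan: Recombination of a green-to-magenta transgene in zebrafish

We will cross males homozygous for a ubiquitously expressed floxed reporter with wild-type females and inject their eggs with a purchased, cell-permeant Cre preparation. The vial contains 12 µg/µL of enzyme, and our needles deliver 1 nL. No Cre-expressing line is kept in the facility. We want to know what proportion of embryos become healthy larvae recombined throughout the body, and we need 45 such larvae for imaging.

Each zygote will receive 1 ng of TAT-Cre directly into its single cell. Shortly beforehand, we will mix 1 µL of stock with 11 µL of ultrapure water on ice to make 1 µg/µL.

We regard too little enzyme as the chief threat to this experiment. An mRNA-style dose of 100 pg would leave the reporter visibly unchanged, presumably because nothing renews the protein after injection. Half our chosen dose would give mainly patchy larvae, whereas marked toxicity is expected at around ten times it.

The primary outcome will be the proportion of injected embryos that are healthy, evenly magenta and free of green on day four. Larvae with both colours will be classed as mosaic. Anticipating success in about two of every three, we will inject 90 eggs for a margin, all of them carriers.

Uninjected and mock-injected siblings will provide the baseline for health. Because lots and loci may differ, we will move to 2 ng if healthy mosaics predominate, and reduce the dose if deaths and malformations clearly exceed that baseline.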